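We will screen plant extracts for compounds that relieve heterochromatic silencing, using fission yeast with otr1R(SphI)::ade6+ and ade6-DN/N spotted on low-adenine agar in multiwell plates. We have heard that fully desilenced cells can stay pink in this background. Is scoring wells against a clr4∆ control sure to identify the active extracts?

**Scope.** A color match will nominate extracts but cannot guarantee activity. Complete loss of H3K9 methylation is known to give pink with ade6-DN/N, and paler colonies with ade6-m210, for mutants on low-adenine YES after four days at 30 °C. Results differ between labs, and treated wells are a different setting, so we will check the shades there.

**Calibration.** Each plate will include the parent, a clr4∆ reporter strain with ade6-DN/N, and a native ade6+ strain, all given solvent alone.

**Hit calling.** Where clr4∆ is clearly pinker than the ade6+ strain, wells matching it will be primary candidates, because demanding white would exclude extracts that mimic complete loss. Otherwise, every pale well will qualify. Wells whiter than clr4∆ will be listed separately and will not be rated more potent. A block in pigment production can give white cells with the reporter still silent.

**Confirmation.** Candidates will be retested beside the controls. We will report an extract as desilencing only when RT-qPCR shows more reporter RNA than in the solvent-treated parent.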